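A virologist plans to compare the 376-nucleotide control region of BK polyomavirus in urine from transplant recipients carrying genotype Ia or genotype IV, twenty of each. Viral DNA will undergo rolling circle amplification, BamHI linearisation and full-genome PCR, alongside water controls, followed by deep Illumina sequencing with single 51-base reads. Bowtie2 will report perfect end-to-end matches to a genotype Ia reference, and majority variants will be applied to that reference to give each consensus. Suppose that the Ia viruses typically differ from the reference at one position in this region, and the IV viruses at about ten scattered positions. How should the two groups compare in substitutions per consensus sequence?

Let's follow one true substitution from the urine to the final count. It is copied by rolling circle amplification, survives linearisation and PCR, and ends up in the reads. We might worry about polymerase errors along the way, but these would have to reach half the molecules to alter a consensus, which is unlikely with the abundant template usual in BK viruria.

Now we reach the aligner. Every read carrying our substitution differs from the Ia reference, so the perfect-match rule discards it. The reads we keep are, by definition, identical to the reference, and no majority variant can emerge from them. At the variant site we have either no coverage or a few reads that show the reference base through error or minor populations. When we apply an empty variant list to the reference, we get the reference back. The water controls stay clean throughout.

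The differences survive only as holes in coverage. One substitution removes all reads spanning it, leaving a dip about 100 bases wide. Ten substitutions in 376 bases lie roughly 35 to 40 bases apart, less than a read length, so much of the genotype IV region will have almost no coverage.

So we should expect zero substitutions in both groups, instead of about one versus ten. If we mask uncovered positions, genotype IV will show more Ns, but still no substitutions. To recover the real difference, we should realign the same reads allowing mismatches, using genotype-matched references or de novo assembly, check depth across the region, and then compare each consensus with Ia.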